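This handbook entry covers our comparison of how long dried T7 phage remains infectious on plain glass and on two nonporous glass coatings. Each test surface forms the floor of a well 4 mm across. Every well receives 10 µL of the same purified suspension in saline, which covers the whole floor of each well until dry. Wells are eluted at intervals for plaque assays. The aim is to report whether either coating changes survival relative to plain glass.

Use the same inoculum in every well and compare the survival curves directly. Identical inocula become misleading when free drops bead on one material and spread on another, because deposits with more infectious units per wetted area stay detectable longer. Here the liquid covers the same floor on every material, so density is already equal and concentrations need no adjustment.

1. Fill all wells from one mixed suspension, strong enough to start several logs above detection. This keeps doses equal and leaves enough decline to measure.
2. Record the dose and the floor area, which is about 12.6 mm². Dose divided by this area gives the density to which your survival times apply.
3. Intermix the materials in one chamber at fixed temperature and humidity, and note drying times. Both conditions affect survival, so no material should have its own shelf or day.
4. Elute replicate wells of each material at deposition. These establish the starting titer and can reveal differences in recovery.
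5. Sample fresh replicate wells until titers fall below detection, keeping elution and plating volumes constant. Each well can be harvested only once, and constant volumes give all materials the same detection limit.
6. Fit log titer against log time, allowing curvature because the decline need not be straight. Leave out time zero, which has no logarithm.
7. Report when each curve crosses the detection limit, and compare each coating with plain glass using confidence intervals. These show whether a gap exceeds the uncertainty of the assay.

A clear difference can be read as an effect of the coating, since unequal spreading cannot have produced it. The assay does not identify the mechanism. Limit conclusions to purified phage dried from saline under the recorded conditions, as soiled or continuously wet surfaces may behave differently.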